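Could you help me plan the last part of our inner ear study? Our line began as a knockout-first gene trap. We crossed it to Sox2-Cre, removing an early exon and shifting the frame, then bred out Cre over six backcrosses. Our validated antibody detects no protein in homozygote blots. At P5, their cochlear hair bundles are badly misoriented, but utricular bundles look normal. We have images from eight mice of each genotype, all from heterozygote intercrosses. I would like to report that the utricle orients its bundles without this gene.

Your existing animals can answer this, so the remaining work is ordinary quantification.

A spared tissue is hard to interpret when a mutant depends solely on a trapping cassette. With the coding exons intact, some normal message may be made, enough to protect one cell type despite severe defects in another. Your Cre cross removed that possibility by deleting an early exon in the germline, and you have confirmed that the protein is gone. No further line is needed.

Here is what I would do.

1. Measure bundle angles blind to genotype, in matched regions of each organ, accounting for the utricle's line of polarity reversal.
2. Calculate the mean angle and circular spread for each region in each mouse, and use mice as replicates.
3. Compare homozygotes with wild types, showing heterozygotes as their own group.
4. Report confidence intervals, so readers can see how large a utricular change you can exclude.

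If the measurements bear out your impression, state that the gene is dispensable for utricular bundle orientation at P5.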